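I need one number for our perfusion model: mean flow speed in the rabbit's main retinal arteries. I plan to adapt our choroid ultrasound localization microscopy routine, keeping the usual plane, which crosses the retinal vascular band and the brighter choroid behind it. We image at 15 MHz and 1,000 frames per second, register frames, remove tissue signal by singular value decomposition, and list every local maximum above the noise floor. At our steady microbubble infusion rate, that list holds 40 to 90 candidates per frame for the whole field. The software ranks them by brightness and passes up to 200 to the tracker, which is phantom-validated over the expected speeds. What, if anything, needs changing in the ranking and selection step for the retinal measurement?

The thing that would worry me about ranking by brightness is that the retina and choroid don't compete equally. If places were scarce, the brighter choroidal bubbles would take them, and retinal tracks would break up or disappear. That could bias the mean speed as well as thin out the data.

But are places scarce? You have 40 to 90 candidates per frame, and the software passes up to 200. Even the busiest frame uses less than half the allowance. That count covers the whole field, so the choroid is already in it, and it includes every maximum above the noise floor. The dimmest retinal candidate therefore reaches the tracker along with the brightest choroidal one. The ranking reorders the list without removing anything.

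Could the count climb when you turn your attention to the retina? It would have to more than double from its present peak. You're keeping the same plane, and a steady infusion has no bolus surge, so nothing in the plan would do that.

Then I'd wonder whether arterial bubbles get lost for being fast. At 15 MHz the wavelength is about 100 µm, and a bubble moving at, say, 50 mm/s travels 50 µm between frames. Linking those positions is the tracker's job, and you've validated it over the speeds you expect. The tissue filter mainly threatens slow bubbles whose signal resembles tissue motion, which is much less of a concern in the main arteries. In any case, a bubble that is filtered out or falls below the noise floor never enters the list, so neither a separate retinal quota nor a higher cap could recover it. Both would hand the tracker exactly the candidates it gets now.

Nothing in the ranking and selection step needs changing, so use it as it is for the retinal measurement.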